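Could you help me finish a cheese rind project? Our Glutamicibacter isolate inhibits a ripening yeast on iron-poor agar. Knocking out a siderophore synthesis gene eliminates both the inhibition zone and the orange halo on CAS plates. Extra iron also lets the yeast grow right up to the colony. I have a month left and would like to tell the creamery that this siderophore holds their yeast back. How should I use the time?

Spend it mainly on purifying the siderophore. Your knockout and extra iron both silence one pathway, and a separate antifungal might depend on it.

First, measure how much siderophore your isolate makes. Then test HPLC-verified material around that level against the same yeast on the same agar, alongside solvent and iron-loaded controls. Meanwhile, compare extracts from several low-iron media on that agar, since siderophore-rich but inactive extracts would suggest something else is needed.

Name the siderophore if realistic doses match the zone and activity purifies with it. Otherwise, tell the creamery that the inhibitor is still unknown.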